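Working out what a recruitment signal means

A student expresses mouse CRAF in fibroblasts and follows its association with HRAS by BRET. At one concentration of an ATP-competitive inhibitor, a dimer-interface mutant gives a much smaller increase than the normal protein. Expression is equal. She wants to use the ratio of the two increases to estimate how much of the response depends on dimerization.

The two proteins received the same dose, but nothing shows that they bound the same amount. An interface mutation can alter the pocket's conformation from a distance.

In a simple one-site model, the signal increase is S = A × D/(D + K). Here D is free drug, K is the apparent cellular dissociation constant, and A is the response at saturation. Her question concerns A, yet her ratio also contains K.

Suppose D equals the normal K, and mutation raises K fivefold. Occupancy falls from one half to one sixth, removing two thirds of the signal with A unchanged. The occupancy terms cancel only with equal affinities or saturation of both proteins.

She therefore needs an independent binding measurement for every inhibitor. A competing tracer raises IC50 by the factor 1 + [tracer]/tracer Kd. Dividing by that factor, determined for each purified protein, gives Ki when depletion is negligible.

Purified Ki exposes the confound but cannot correct cellular signals. She must also titrate recruitment and dimerization in cells, further where binding weakens. Lost recruitment supports dependence only when binding is preserved and dimers are gone.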